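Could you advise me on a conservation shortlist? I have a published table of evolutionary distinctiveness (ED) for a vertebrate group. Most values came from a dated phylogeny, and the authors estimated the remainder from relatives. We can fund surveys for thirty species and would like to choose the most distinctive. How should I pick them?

Most people would sort the whole column, but imputed scores can be biased even where tree-derived ones hold up. Genus or family means tend to run high, while sharing relatives' ED runs low, so identify the method used. Place missing species within their genera or families on the best dated phylogeny, sample complete trees, and rank by median recalculated ED. Failing that, rank tree-derived scores alone, and admit or exclude imputed species only on independent evidence, leaving the rest unresolved. Findings vary between labs, so check old against new scores in your group.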